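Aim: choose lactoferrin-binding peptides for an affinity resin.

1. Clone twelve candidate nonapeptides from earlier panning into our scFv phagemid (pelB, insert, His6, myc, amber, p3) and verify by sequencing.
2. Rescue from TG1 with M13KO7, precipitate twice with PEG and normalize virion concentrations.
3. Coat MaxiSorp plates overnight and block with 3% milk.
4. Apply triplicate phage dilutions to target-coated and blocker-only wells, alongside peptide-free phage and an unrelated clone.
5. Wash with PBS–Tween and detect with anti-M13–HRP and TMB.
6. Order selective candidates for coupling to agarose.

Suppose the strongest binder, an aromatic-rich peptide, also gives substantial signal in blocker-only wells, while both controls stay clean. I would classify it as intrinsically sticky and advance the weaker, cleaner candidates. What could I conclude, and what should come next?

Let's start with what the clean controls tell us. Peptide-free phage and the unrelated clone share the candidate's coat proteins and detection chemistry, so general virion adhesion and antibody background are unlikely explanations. But do they clear the long His6–myc linker of this scFv vector? They show only that it is not sticky alone or beside an unrelated insert. Neither control contains this peptide joined to this linker, so both would stay clean if the combination were responsible. Triplicates and dilutions merely retest the same fusion.

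Logic takes us only as far as that gap. Experimental results indicate that a short aromatic peptide can give heavy background on a long tagged linker yet bind selectively on a short one, though the evidence is limited and the mechanism unknown. We therefore cannot yet call our best binder intrinsically sticky.

We should replace the tags and amber codon with three alanines by inverse PCR, then compare both versions in matched virion dilutions on target and blocker-only wells, with peptide-free phage for each vector. If background drops and target binding remains, we advance it. Otherwise we investigate binding to plastic or milk components.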